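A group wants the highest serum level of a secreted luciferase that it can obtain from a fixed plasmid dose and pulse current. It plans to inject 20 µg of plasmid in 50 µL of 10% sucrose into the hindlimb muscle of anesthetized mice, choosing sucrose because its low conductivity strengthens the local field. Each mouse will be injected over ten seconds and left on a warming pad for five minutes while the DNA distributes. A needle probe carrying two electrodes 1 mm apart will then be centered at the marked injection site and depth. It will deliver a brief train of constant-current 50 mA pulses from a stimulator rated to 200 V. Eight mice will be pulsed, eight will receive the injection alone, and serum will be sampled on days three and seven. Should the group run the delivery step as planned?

At a fixed current, the local electric field is the current density divided by the conductivity, so the reason for choosing sucrose is sound. A 10% solution is close to isotonic, making osmotic injury a small concern, and 50 µL is ample to surround electrodes 1 mm apart when the site and depth are marked. The advantage, however, depends on the conductivity around those electrodes at the moment of the pulse.

How much of that advantage remains after five minutes? Small ions diffuse at roughly 0.001 to 0.002 square millimeters per second, which carries them about a millimeter in that time. Even a perfectly spherical 50 µL pool would have a radius of only 2.3 mm, and fluid injected into muscle spreads between fiber bundles in much thinner layers, beside perfused capillaries. Salt should therefore reenter much of it. The plasmid, being far larger and hindered by the matrix, gains little distribution beyond what the injection pressure has already provided.

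By the time of pulsing, the same 50 mA would probably produce a field much nearer that in ordinary muscle, permeabilizing fewer fibers. The results would not expose the loss. Pulsed mice could still greatly outperform those given the injection alone, and the group would see a successful delivery with no sign of how much expression it had forfeited.

Pulsing sooner means facing a higher resistance, and the stimulator can sustain 50 mA only up to 4,000 ohms. Fresh sucrose might exceed that. Yet 200 V across 1 mm is nominally 2,000 V/cm, so reaching the limit would hardly leave the field too weak, although the current would fall short of its setting.

The loss of low conductivity is a fairly secure prediction, while its cost in serum luciferase is much less certain. The group should drop the five-minute wait, position the probe with the injection, and pulse within seconds of finishing, recording voltage and current in the first animals to confirm that the intended pulses are delivered.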